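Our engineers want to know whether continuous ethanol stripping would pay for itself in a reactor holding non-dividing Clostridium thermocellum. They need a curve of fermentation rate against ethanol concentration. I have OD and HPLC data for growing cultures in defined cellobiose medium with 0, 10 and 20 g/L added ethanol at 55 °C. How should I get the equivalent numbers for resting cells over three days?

Most people would start by dropping urea from the medium. Growth would stop, but even without added ethanol you could expect fermentation to stall after about a day with half the cellobiose untouched. The reason may be that enzymes making pyruvate rely on ammonium. With your baseline failing, you could badly misjudge the benefit of stripping.

Use sulfur to stop growth instead. Hold urea, phosphate, vitamins and cellobiose at their normal levels. Remove sodium sulfate, exchange bulk magnesium or ammonium sulfate for the chloride, and bring cysteine down from 0.1 to 0.01 g/L. Trace metal sulfates are fine, but sulfide is not. With so little reductant, exclude oxygen carefully.

After an anaerobic wash, resuspend growing cells at OD600 0.6 to 0.7. Include a bottle of complete medium, which should climb to 2.5 to 3, and a low-sulfur bottle without cellobiose, where glycogen should yield about 0.2 mM acetate at most. Follow the OD closely through roughly one doubling. Much more growth points to sulfur carryover. When it flattens, add your ethanol and take the time-zero sample.

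Track cellobiose, glucose, lactate, acetate and ethanol. Glucose matters especially for you, because its release is fast at 55 °C and rises with added ethanol, so cellobiose disappearance could hide inhibition. Work in moles:

Fermented cellobiose = cellobiose consumed − 0.5 × glucose released.

Divide newly formed product by this amount for yields. Divide the fermented amount per liter by biomass concentration and hours elapsed for specific rates. Give the engineers one curve per time interval, marked as sulfur-limited, because rates fall steeply at your temperature.

The concentrations reflect one group's experience and are not established optima. Try a bottle without added ethanol first, confirm that it keeps fermenting past 24 hours without growing, and increase the cellobiose if it runs low by the plateau.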